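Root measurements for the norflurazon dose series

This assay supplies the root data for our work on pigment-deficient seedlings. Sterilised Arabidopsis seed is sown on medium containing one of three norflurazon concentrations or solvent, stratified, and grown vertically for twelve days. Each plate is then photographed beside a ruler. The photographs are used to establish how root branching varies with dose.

1. Confirm from the plate record that exposure began at sowing. Seedlings moved onto a phytoene desaturase inhibitor partway through growth need old and new root scored separately, because branching rises on one and falls on the other. Here the entire root develops under treatment, so score it as one unit.
2. Count all emerged laterals on each seedling, including zeros. The total is a fair measure because there is no previously untreated stretch to offset a decline.
3. Record primary root length, since the inhibitor can also limit elongation.
4. Calculate density as the count divided by the distance from the root–shoot junction to the youngest emerged lateral. This keeps the unbranched tip from diluting the value. Leave density blank for unbranched roots and report their frequency.
5. Compare each dose with solvent using plates as replicates, because the dose is applied to the plate.
6. Present number, length and density together against dose, so that changes in branching can be read alongside changes in growth.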